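In at least one Toxoplasma gondii line, tagging the kinase CDPK2A at its C-terminus with mNeonGreen and an auxin-inducible degron hides the effect of depletion on gliding in 3D Matrigel. Without auxin, fewer parasites glide than in the untagged parent, and auxin lowers that fraction no further. Yet depletion works, and ionophore-induced egress, plaque formation and competitive growth still respond. The usual approach of confirming depletion and comparing only auxin with vehicle would lead you to wrongly call the kinase dispensable for gliding.

With the degron and an HA epitope instead, baseline gliding matches the parent's, and auxin roughly halves the fraction moving. The likely explanation is that mNeonGreen weakens the kinase, although differences in how the lines are built could also be responsible.

1. When your goal is the difference between induced and vehicle-treated cells, default to the degron with a short epitope such as HA. You give up live imaging of the protein and fluorescence checks of depletion in single cells. The tag can still carry a cost: without auxin, HA-tagged CDPK2A parasites lose to wild-type parasites in competition and make smaller plaques, though the plaque defect is milder than with mNeonGreen.

2. Confirm depletion in your own line, for example by immunoblotting for the epitope. In Toxoplasma, 3 hours of 500 µM auxin (IAA) is a workable starting point.

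3. Run the untagged parent beside your tagged line, each with vehicle and inducer, in the exact assay over at least 3 biological replicates. For gliding, score the fraction moving, because speed misses the defect. If the uninduced line matches the parent, or induction affects it more than the parent, keep it, reporting that a low baseline may understate the effect. If it starts low and shows no such response, treat the result as inconclusive and rebuild with a short epitope, or use an independent perturbation if it already has one.

The same fluorescent degron does not hide the gliding response of the related kinases CDPK1 and CDPK3, so a fluorescent line that passes this check needs no replacing for that assay. For other targets, tags, organisms or assays, both the masking and the benefit of a short epitope are unproven, so include the parent whichever tag you use. Build new lines with a short epitope unless you need the fluorescence, and do not call a protein dispensable when its uninduced line is already impaired in that assay.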